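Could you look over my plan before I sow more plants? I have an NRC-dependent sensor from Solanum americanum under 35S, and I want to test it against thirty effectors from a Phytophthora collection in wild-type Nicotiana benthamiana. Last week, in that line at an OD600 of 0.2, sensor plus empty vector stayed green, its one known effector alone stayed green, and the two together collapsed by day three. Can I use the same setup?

Yes, go ahead in wild type. Some transferred sensors activate N. benthamiana's NRC helpers without an effector, and those call for nrc2/3/4 plants supplied with a quiet donor NRC. Yours leaves tissue green by itself and kills with its known effector, so it already works properly with the resident helpers. Co-infiltrate it with one effector per spot under last week's conditions. Keep the empty-vector and known-effector controls on each leaf, and retest any hits with an unrelated sensor to confirm that the death depends on yours.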